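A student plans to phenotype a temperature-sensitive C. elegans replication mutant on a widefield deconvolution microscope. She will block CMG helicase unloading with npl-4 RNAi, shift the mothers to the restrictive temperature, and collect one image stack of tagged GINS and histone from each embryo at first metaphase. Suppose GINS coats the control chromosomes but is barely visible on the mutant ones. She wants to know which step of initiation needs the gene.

**1. Would those stacks establish that CMG was never built?**

No. Depleting SLD-2, which activates the helicase after GINS and CDC-45 arrive, can also leave metaphase chromosomes nearly bare despite blocked unloading. A different microscope cannot separate these histories at that stage.

**2. What should she collect instead?**

She should record each embryo from meiosis II to first mitosis, keeping npl-4 RNAi and the restrictive temperature throughout. Her references are npl-4 RNAi alone, DNSN-1 depletion for failed assembly, and SLD-2 depletion for failed activation. If GINS appears and later vanishes, she should abandon the metaphase score and first try measuring it on the female pronucleus's condensed chromosomes.

**3. How should she decide?**

If the references look alike early on, she should withhold judgement and check their depletion. If they separate, and the mutant decondenses late without GINS despite normal licensing, she should favour failed assembly. If it decondenses late with GINS attached, she should test for bound CDC-45 and reduced early EdU incorporation, and report an activation defect when both agree.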